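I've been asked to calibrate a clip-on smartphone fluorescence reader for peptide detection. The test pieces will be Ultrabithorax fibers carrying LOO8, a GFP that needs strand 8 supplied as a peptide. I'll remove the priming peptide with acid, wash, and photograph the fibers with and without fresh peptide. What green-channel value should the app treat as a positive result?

My threshold is meaningless unless the fibers respond. Stripped and washed at 0.3–0.5 M NaCl, they won't brighten significantly, and I could wrongly blame the camera. Ubx may be blocking the vacated site. Using 1.0–1.25 M restores the response, but 1.5 M makes background and signal look alike.

I'll therefore use 1.1 M NaCl in the 10-minute pH 2.0 strip and all three pH 8.0 washes, then add 120 µM peptide overnight in phosphate with 0.5 M NaCl. With exposure locked, I'll set the threshold above the scatter of identically treated no-peptide fibers.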